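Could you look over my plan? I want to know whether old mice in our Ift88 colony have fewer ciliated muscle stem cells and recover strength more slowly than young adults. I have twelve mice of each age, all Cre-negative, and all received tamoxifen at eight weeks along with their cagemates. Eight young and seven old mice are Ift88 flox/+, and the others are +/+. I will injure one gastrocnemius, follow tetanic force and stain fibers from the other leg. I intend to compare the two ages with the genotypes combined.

You can combine them as planned. Ift88 flox/+ mice become a concern when they also carry Pax7-CreERT2 and receive tamoxifen. Their muscle stem cells then lose one copy, which can reduce both ciliation and regeneration. The evidence for this is limited, but it is reason enough to keep such mice out of a control group, where they would make a deficit look smaller.

Your mice have no Cre, so tamoxifen deleted nothing. Every animal still has two working copies, and the ordinary comparison applies.

1. Measure tetanic force in each mouse before injury, using settings that you will keep throughout.
2. Injure the gastrocnemius in the same way in all animals, and include both ages in each session.
3. Measure force again on days 7 and 14, and divide each value by that animal's baseline. Choose your primary day beforehand.
4. After the last measurement, isolate about 20 fibers per mouse from the uninjured leg, using at least four mice of each age.
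5. Stain for PAX7 to identify stem cells, detyrosinated tubulin to show the ciliary shaft, and FOP to show its base. Require a shaft before calling a cell ciliated, because FOP remains when the cilium is gone.
6. With the slides coded, score each cilium as absent, shorter than 1 µm or longer. Calculate the percentage of ciliated stem cells for each mouse.
7. Compare the ages for ciliation and normalized force with Welch's t-test, treating the mouse as the unit. Report each difference with its confidence interval.

Before starting, check your numbers with n ≈ 16(SD/difference)², which gives mice per group for 80% power at 5% significance. Twelve per group can detect a difference of about 1.15 standard deviations. Dropping the flox/+ animals would only cost you power.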